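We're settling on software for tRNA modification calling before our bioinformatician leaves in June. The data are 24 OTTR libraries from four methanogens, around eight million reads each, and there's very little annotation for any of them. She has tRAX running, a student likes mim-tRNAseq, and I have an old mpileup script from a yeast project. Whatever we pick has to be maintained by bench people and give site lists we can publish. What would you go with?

I'd go with tRAX. It already runs in your lab, supports archaeal tRNAs, and reports mismatches by standard position without needing known modifications. You'll just need a short R script to turn its output into site lists.

mim-tRNAseq is good at resolving similar tRNAs, but benefits from modification annotation that you mostly lack. Have the student run one species as a cross-check, and consider switching only if tRAX leaves important tRNAs poorly mapped. I'd retire the mpileup script, since you'd have to maintain the multimapping and numbering logic yourselves.

Before June, ask your bioinformatician to do the following:

- Build all four references with tRNAscan-SE in archaeal mode, checking introns and any selenocysteine or pyrrolysine tRNAs by hand.
- Freeze everything, including OTTR trimming, in a container run with one command and a sample sheet.
- Write the filter with cutoffs by reference base, since unmodified G and C often exceed 5% mismatch and can still test significant. Start at 100 reads, adjusted p < 0.05, and mismatch above 10% for G/C or 5% for A/U in every replicate, checking these against each base's background in your libraries. List weaker significant sites as moderate-confidence, and flag read ends and ambiguous mapping. Expected sites at 26, 37 and 57 make good positive controls.
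- Save a small test dataset with its expected output.

For publication, report coverage and mismatch rates, label chemical identities as inferred, and support key new sites with LC-MS or a knockout. Above all, have a bench colleague run everything from the written instructions by May, while she can still fix what breaks.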